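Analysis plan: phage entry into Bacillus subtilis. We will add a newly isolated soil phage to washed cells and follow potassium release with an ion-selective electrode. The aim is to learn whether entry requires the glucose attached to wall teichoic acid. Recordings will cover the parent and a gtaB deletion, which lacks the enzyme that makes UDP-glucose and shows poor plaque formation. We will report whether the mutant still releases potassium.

A hasty report would call glucose dispensable if the gtaB mutant responds. However, deleting a precursor supplier can leave enough receptor for a nearly normal signal. Whether that happens here is unknown, so we will add a deletion of tagE, the transferase that attaches the glucose. A strain will qualify as a negative control only if it matches its untreated trace at our dose and duration, since plaque formation may rank strains differently. If gtaB responds while tagE stays flat, we will measure residual wall glucose before interpreting the difference.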